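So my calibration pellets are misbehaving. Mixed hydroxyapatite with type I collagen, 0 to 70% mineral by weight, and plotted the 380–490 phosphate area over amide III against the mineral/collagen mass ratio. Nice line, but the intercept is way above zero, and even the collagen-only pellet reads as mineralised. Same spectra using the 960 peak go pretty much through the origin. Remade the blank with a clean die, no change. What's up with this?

You're almost certainly counting collagen's own shoulder near 393 cm⁻¹ (about 380 to 410), plus its weaker signal under the phosphate band. Both scale with amide III, so they add a constant to the ratio, giving a good line with a raised intercept. Real mineral contamination would show at 960 too.

Scale your collagen-only spectrum to each pellet's amide III, subtract it and integrate again. More simply, subtract the blank's ratio from every point. If that ratio matches the intercept fitted without the blank, the offset is explained and your pellets are fine.

If an offset remains, check for curved background or signal from the support. Narrowing the window to about 410 to 460 only partly helps, so recheck the blank, and keep baseline anchors off the shoulder. For tissue, use an unmineralised or demineralised piece as the blank, since its offset may differ from purified collagen's. Without one, fit 375 to 500 with four phosphate Gaussians plus an organic one near 392, summing only the phosphate areas.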